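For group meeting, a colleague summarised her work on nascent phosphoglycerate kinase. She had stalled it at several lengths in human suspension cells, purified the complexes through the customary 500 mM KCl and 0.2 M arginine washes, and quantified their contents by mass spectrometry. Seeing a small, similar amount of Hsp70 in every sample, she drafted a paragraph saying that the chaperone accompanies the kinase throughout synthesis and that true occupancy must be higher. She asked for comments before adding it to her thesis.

The draft places Hsp70 on the kinase without evidence of its position. Its steadiness is actually a warning, because a chain that grows and folds should generally offer changing sites. These washes can remove most 40S subunits, and bridge proteins left without a partner, such as eL24, may become Hsp70 substrates. Occupancy on the purified kinase could be as low as zero.

She should reopen her table and divide each iBAQ value by the large-subunit average. Kinase near one, sparse small-subunit proteins and retained eIF6 would identify chain-bearing 60S particles. She should also see whether Hsp70 parallels eIF6 across lengths.

The essential new experiment is contact mapping. After exchange into HEPES containing magnesium and 100 mM KCl but no arginine, she should crosslink with 1 mM DSBU at 25 °C for one hour. Her mass spectrometry search must include the kinase, associated factors and all ribosomal proteins. Kinase links to tunnel-exit proteins provide the positive control.

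Direct Hsp70–kinase links would justify pursuing her interpretation. If Hsp70 contacts only the ribosome, the paragraph should describe probable ribosome-associated background and offer subunit loss as a plausible but unproven cause. It should not deny engagement in cells, which she could examine with a gentler preparation.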